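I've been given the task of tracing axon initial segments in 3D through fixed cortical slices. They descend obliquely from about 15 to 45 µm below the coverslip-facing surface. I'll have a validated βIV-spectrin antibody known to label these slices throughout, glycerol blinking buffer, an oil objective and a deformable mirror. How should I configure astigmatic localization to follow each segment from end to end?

Antibody penetration would be most people's first doubt, but this one reaches the whole slice. What catches my attention is that the optical path changes along a single object. If a coordinate is read from image shape, and correction leaves a residue that grows with path length, the ruler itself becomes less sensitive as I go down.

My ruler is ellipticity, and the residue is higher-order spherical aberration, which glycerol reduces without abolishing. If I chose one amplitude at the surface, the lower planes would be increasingly compressed in z. A continuous segment could seem to flatten and then break up.

I'll therefore turn the astigmatism up as I descend, aiming for an unchanging calibration curve. First I'll measure wx − wy against z at the coverslip. Then I'll run vectorial simulations across 15 to 45 µm, taking out only what our mirror can correct, and fit trial amplitudes with our usual software. The best match at each depth goes into a lookup table, since another lab's values wouldn't suit our optics. At the microscope I'll correct, add the listed amplitude and record overlapping planes. After drift and focal-shift correction, shared stretches of axon should coincide before I merge them.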